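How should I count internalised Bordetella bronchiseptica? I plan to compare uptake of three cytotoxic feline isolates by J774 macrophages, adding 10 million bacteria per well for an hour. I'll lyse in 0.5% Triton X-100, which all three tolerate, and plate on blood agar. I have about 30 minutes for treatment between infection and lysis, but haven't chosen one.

People often fear that detergent will kill the bacteria, but your isolates' tolerance settles that. The harder issue is that homogenising a sample destroys information about position, so occupants of an adjacent space end up in your tally. Ant researchers may face this too, since whole-body extracts include gut bacteria that could be mistaken for residents of the cuticle.

In your wells, the adjacent space is the macrophage surface, which washing won't fully clear. Live bacteria there will exaggerate uptake, and your apparent winner might simply be the stickiest isolate.

Treat with gentamicin at 37 °C, but expect that 30 minutes may require about 1 mg/mL, ten times what enteric protocols use. You may recover only 0.01% of input from inside, so even 99.9% killing is inadequate. The dose comes from one strain background, so test each isolate's full inoculum in cell-free medium at 0.25, 0.5, 1 and 2 mg/mL. Wash, plate the entire sample, and select the lowest dose giving no colonies on repeat runs. Since your isolates are cytotoxic, let them settle without centrifugation, to keep the macrophages sealed against the antibiotic.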